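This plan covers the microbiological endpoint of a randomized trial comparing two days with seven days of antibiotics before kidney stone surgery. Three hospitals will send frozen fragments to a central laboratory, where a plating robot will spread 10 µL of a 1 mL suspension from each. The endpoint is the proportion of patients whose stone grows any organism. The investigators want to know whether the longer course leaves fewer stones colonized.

All fragments will be bead-beaten, because preparation helps determine this endpoint. The robot samples a hundredth of each suspension, and treated stones may supply only a handful of colonies. Brief hand crushing could leave those survivors inside fragments and lose something like a quarter of positives. Randomization would not fix this: if the longer course lowers counts without clearing stones, its arm would suffer more misses.

Staff blinded to allocation will weigh similar portions into reinforced tubes with metal beads and 1 mL of sterile buffer. They will run one cycle, starting from 15 seconds at about 8,000 rpm and fixed beforehand as the shortest run that turns spare fragments into slurry. So short a cycle appears to kill too few cells to offset the better release.

Blood and MacConkey agar will be read after 48–72 hours at 37°C in 5% carbon dioxide. Even sparse growth will be identified and checked against blanks and urine cultures. We will compare positivity between arms, report CFU/mL as colonies multiplied by 100, and describe negatives as below detection. Because the benefit of beating is uncertain in size, a subset will also have an equal-mass portion ground by hand.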